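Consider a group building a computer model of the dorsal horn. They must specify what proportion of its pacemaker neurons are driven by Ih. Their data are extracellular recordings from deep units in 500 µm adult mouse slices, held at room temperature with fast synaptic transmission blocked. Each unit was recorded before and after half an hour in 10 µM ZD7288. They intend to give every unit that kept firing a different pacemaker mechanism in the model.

Half an hour is a short exposure for tissue this thick and cool. At this concentration, ZD7288 may need 70–90 minutes to suppress Ih almost fully. Some of the persisting units may therefore have been firing on residual Ih, and the model would assign them a mechanism they do not have.

The proportion should come from recordings timed to the disappearance of the current. Under matching depth, temperature and flow, a few neurons are voltage-clamped and stepped from −60 to −130 mV for 1.5 seconds. Steady-state minus instantaneous current gives I, and the exposure is adequate once 1 − I(t)/I(baseline) settles close to one. Without that curve, a reasonable although sparsely tested choice is to apply the drug for 90 minutes and measure over minutes 85–90.

The modelers should then use the fraction of regular units reduced to a fifth of control or less, after checking waveforms and time-matched vehicle recordings. Because long exposures can affect other channels, they should also test how sensitive their predictions are to that fraction.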